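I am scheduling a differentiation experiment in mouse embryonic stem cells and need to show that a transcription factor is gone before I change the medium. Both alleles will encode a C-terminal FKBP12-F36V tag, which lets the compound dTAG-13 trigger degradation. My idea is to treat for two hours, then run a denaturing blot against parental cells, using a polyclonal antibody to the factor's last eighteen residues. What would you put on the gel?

Above all, include tagged cells that have never received dTAG-13, and show that your antibody sees the fusion in them. Tagging defeats a comparable serum in Plasmodium falciparum: raised against the tail of the protein MTRAP, it misses that protein on denaturing blots when the tail carries the degradation tag DDtm. I cannot predict whether yours will follow suit, but if it does, you could begin differentiation with the factor still present.

Load parental, untreated tagged and treated tagged lysates twice. Probe one set with your antibody and the other with an antibody against the factor's N-terminal region. The fusion should run roughly 12 kDa above the parental band, in tagged cells only.

Use either antibody if both detect it, or the N-terminal one if it alone succeeds. A band seen only by yours needs another independent antibody. If both fail, check the N-terminal antibody, then integration and expression.

Calculate depletion as 1 − (treated / untreated) from loading-normalised, linear-range signals, using dilutions of untreated tagged lysate to set the detection limit. Start differentiation once the verified band falls below your required level.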